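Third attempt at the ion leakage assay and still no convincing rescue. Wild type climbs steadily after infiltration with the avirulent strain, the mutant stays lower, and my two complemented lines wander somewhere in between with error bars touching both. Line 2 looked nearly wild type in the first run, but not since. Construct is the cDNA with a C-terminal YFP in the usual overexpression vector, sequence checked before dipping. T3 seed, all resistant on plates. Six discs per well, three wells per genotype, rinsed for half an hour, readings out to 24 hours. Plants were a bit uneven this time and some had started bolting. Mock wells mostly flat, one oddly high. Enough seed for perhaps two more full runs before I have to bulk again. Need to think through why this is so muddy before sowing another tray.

My best bet is partial or variable rescue, blurred by a noisy assay. Wild type and mutant separate, so the assay basically works, but three wells from uneven plants can't resolve an intermediate. I should check the lines before spending another run.

- Expression may be low or silencing. Plate resistance doesn't prove the fusion is made, and line 2 fading would fit. I'll check YFP and run an anti-GFP blot on individual leftover plants, looking for full-length protein.
- Plant age and handling probably add scatter. I'll use four to five week old, short-day plants, with no bolters and with genotypes randomised. The high mock suggests damaged discs or a dirty well, so I need a sharp borer and clean plates.
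- Assuming the vector is 35S, output may fall, hold or rise within a day of Pseudomonas infiltration. This varies between labs, so I'll include infected and mock leaves from both lines on that blot, taken early and at 14 to 20 hours. A drop could weaken rescue, though less protein may still be enough.
- The tag or overexpression may impair function. That becomes likeliest if protein is intact and uniform during infection but rescue stays partial.

If expression is patchy, I'll screen other lines first. If it's good, I'll do one run with six to eight wells per genotype, one plant per well, boiling afterwards to express leakage as a percentage of total. I'll compare area under the curve and freeze infiltrated tissue from each plant during the readings to see whether rescue tracks protein.

The remaining seed stays in reserve, with a few expressing plants bulking now. If rescue is still intermediate, I'll move to an untagged genomic construct with the native promoter.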